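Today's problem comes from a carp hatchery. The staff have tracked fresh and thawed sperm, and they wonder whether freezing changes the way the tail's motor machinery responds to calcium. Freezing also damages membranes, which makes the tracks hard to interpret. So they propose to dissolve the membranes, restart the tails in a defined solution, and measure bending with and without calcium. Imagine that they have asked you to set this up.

Your instinct will be to supply plenty of fuel. But in zebrafish, as ATP rises, the tails beat faster and fewer of them start. Calcium worsens that loss, so at pCa 4, 150 to 200 micromolar can leave nothing moving, even though the calcium-free slide still works. We don't know why, and the evidence is narrow. Other species often do well at millimolar levels, so you have to find out for carp.

Begin with a base of 30 mM HEPES-NaOH at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Put fresh sperm into twenty volumes of it with 0.1 mM EGTA, on ice. You now have an hour. Restart them in ten volumes of base with ATP and either 0.1 mM EGTA or 0.1 mM calcium chloride, nominally pCa 4. Always include 50 micromolar ADP, which narrows the spread of frequencies.

Here is the step that matters most. Run both solutions at 50, 100, 150 and 200 micromolar ATP. Ask how many cells beat and, separately, how fast. Keep the concentration where the most beat steadily in calcium, and use it for fresh and thawed samples alike. If only the calcium samples stop, try less ATP before announcing calcium arrest. A new buffer or species means a new titration.

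Now film sperm anchored by the head, tails free, at around a hundred frames per second. Trace at least five frames through one cycle, pool the tangent angles, and fit them against distance along the tail: θ(s) = κs + b. The magnitude of κ is your asymmetry. The residuals should swing equally both ways, and if they don't, treat the regions separately.

In fresh sperm, look for near symmetry in EGTA and slower, more one-sided beating in calcium. Give the hatchery the percentage beating too, and explain that these frequencies don't represent living sperm.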